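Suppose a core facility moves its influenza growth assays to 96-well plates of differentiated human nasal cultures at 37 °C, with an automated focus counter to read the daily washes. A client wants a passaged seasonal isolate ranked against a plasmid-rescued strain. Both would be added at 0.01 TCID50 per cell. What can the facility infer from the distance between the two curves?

Each curve arises from a genotype, a dose and everything else in the inoculum. Matching infectious units leaves those other contents unmatched, however the washes are read. A passaged isolate can lag at 0.01 and 0.1 yet keep pace at 0.001, with defective interfering particles a likelier explanation than other antiviral triggers in the stock or a dose-sensitive genetic difference.

Separating these inputs takes two steps. First vary dose, running all three in triplicate. Then, for a gap restricted to higher doses, vary preparation, comparing an independent, sequence-matched stock with the original at 0.001 and the affected dose. Base the client's ranking on 0.001.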